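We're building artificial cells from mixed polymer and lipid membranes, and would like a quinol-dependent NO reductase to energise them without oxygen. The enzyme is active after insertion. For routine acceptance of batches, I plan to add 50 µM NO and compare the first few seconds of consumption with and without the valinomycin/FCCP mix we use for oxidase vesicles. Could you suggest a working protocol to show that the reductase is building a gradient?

Acceleration on uncoupling measures a gradient faithfully only if the additives leave the enzyme itself alone. Valinomycin can cost a quinol-dependent NO reductase roughly a third of its activity, enough to make you reject working batches. Evidence across enzymes is sparse, so establish your own protein's response.

Use detergent-solubilised reductase with your usual donor. Measure rates with valinomycin, FCCP, their mixture and CCCP at working doses, dividing each by the solvent rate. Choose a protonophore scoring near 1 and use it by itself on fresh vesicles, for instance CCCP at 10 µM. Don't rely on correcting the cocktail numerically, because your membranes and micelles will take it up differently.

Change the reading window too. At 50 µM, NO may suppress uncoupled turnover more than coupled turnover. Record separate treated and untreated runs to completion, then calculate uncoupled rate / coupled rate at one concentration near the optimum, probably 5–10 µM.

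Validate any stimulation with a second donor system and a non-electrogenic cytochrome c-dependent NO reductase, which should not accelerate. If your ratio remains near 1, measure voltage directly before abandoning the design.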